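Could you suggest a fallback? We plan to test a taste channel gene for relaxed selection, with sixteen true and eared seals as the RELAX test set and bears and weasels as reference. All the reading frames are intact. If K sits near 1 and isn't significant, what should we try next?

Look first at what that estimate merges. A change confined to one part shrinks when it is counted with parts that stay put or move the other way. In a healing mouse skull, a scan of total bone can miss a gene deletion's effect, because most bone comes from places the deletion barely reaches.

Your shared K could likewise bury relaxation in one seal family, leaving you to report unchanged constraint. Intact frames don't exclude this, since relaxation can precede loss.

Test the families separately before dismissing relaxation, and do so even if the pooled K is significantly above 1, because one can drive that result while the other relaxes. Run each, with its internal branches, against the same explicit reference, leaving the other unlabelled. Correct for multiple tests, and report both K estimates if their directions conflict.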